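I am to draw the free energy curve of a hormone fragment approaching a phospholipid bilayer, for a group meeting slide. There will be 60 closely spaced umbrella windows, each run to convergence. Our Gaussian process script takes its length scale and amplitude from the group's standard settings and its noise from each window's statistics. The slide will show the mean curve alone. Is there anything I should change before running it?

These data arise from restraining the peptide at successive depths, so each window yields a histogram, a mean force and their sampling variances. Using those variances as fixed noise causes trouble in peptide–membrane work when the kernel is being learned, because the length scale collapses and spoils the profile. My length scale comes from the settings, so it cannot collapse. With ample data, that arrangement gives an accurate mean. Its error bars would barely respond to extra sampling, but I am not showing any. I will run the script unchanged.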